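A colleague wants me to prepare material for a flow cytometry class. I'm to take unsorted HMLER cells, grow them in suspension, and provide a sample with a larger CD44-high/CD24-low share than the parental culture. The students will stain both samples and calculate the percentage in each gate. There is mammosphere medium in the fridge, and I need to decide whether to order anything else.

The usual choice for favouring stem-like cells is mammosphere medium, and its flaw shows when sorted HMLER fractions are grown attached. The non-stem fraction dies, and the stem-like one is mixed with epithelial cells within a fortnight. If I needed two pure monolayers, I'd start from complete medium with 10% serum, which holds them for about a month. Since findings differ among labs, I'd also compare survival, shape and markers in both media.

But my cells will be unsorted and floating, and all I owe the class is a shift in proportions. In spheres, this medium raises the stem-like share because non-stem cells survive poorly and only stem-like cells divide. Losing non-stem cells serves my purpose. Nor do I need purity, since the students are there to measure a mixture. The concern about attached expansion doesn't reach this job.

That leaves a routine preparation.

1. I'll stain the starting culture for CD44 and CD24 so that I know its composition.
2. I'll keep a parental flask in its normal medium to serve as the comparison and gating reference.
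3. I'll dissociate the remaining cells, count the live ones, and seed them in mammosphere medium in ultralow-attachment vessels, following our normal density and schedule.
4. I'll collect the spheres and gently break them into single cells, treating the parental sample with the same dissociation reagent.
5. I'll stain a portion of each for both markers, with a viability dye, because dying cells could distort the percentages.
6. I'll apply the same gates to live single cells and confirm the larger stem-like share before handing over the tubes.

I'll label the sample as enriched, so nobody takes it for a pure stock to grow on plastic. There is no other medium to order, and I'll use the bottle in the fridge.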